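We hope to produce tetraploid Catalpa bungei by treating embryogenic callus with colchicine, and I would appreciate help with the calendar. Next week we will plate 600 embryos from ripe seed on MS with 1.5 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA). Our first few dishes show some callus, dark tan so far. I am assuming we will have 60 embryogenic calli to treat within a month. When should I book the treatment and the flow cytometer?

Hold both bookings, because your starting medium may leave you nothing to treat. That darkening fits the way mature embryos of this tree respond to 2,4-D with low BA: the callus browns and then dies when subcultured.

Start instead in darkness on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA). After about three weeks, save the firm green callus, although it will not yet look embryogenic. Grow it under 16-hour days on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Once it is yellow-green, give it about 20 days on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Embryogenic tissue appears after this switch back to MS.

Allow at least two to three months, plus multiplication time. At roughly one success per 25 explants, 60 calli would take about 1,500 explants unless you divide the tissue. Other genotypes may depart from this thinly supported estimate, so verify embryo formation in yours before scheduling colchicine. Book cytometry once treated material is regrowing.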